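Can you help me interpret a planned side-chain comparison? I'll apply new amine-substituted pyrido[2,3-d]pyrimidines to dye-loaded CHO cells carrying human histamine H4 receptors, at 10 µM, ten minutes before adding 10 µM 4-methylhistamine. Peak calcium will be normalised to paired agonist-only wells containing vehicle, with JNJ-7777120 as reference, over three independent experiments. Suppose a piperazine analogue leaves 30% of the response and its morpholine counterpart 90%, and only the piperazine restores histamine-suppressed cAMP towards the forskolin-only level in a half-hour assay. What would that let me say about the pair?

I start with what the cell experiences during those ten minutes. If the piperazine simply occupies H4, the cell waits quietly and then responds weakly to 4-methylhistamine. If it activates H4, the cell releases calcium early, desensitises its receptors and partly drains its stores, so the later peak is also small. The 30% alone cannot distinguish these histories.

The cAMP result largely does. H4 couples to Gi, so an agonist strong enough to cause that desensitisation should keep cAMP suppressed, whereas this compound reverses the suppression. Weak partial agonism remains possible, and would be worth looking for in the calcium trace at compound addition, but the compound would still be acting mainly as a blocker here.

Could the cell be responding to something other than H4 blockade? Toxicity or dye interference could lower the calcium signal, but would not readily restore cAMP production. Phosphodiesterase inhibition could raise cAMP, but would not readily remove 70% of the calcium peak. I would need a less likely combination of effects, both tracking the side chain, to displace receptor antagonism.

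I also consider what the morpholine faces when the agonist arrives. At 10 µM, 4-methylhistamine is probably near saturation, so a modest competitive ligand could bind and still leave 90% of the response. That limits what I can call inactive, but both analogues meet the same challenge, so their order stands.

I would say that the piperazine behaves as a functional H4 antagonist, inhibiting the calcium response by about 70% at 10 µM with support from a second pathway, while the morpholine shows little or no antagonism under these conditions. This fits the piperazine's distal basic nitrogen making an ionic contact that morpholine's oxygen cannot, although it does not prove that contact. Concentration-response curves would be needed to put a number on the potency difference.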